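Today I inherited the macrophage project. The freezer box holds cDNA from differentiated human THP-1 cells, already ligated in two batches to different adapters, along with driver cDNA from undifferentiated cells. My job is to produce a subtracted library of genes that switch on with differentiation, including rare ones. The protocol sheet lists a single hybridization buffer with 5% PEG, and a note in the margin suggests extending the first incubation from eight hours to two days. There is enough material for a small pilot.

A rushed attempt could give a blank gel, and I might wrongly blame the ligation or conclude that little is induced. The likelier cause would be the two-day incubation. It leaves few single strands, and in unchanged buffer they scarcely pair after pooling, so hardly any molecules acquire both adapters. I cannot count on more cycles to recover them.

The margin note therefore needs a partner step, which is more PEG to restart annealing. I will incubate 10 ng of each tester with 600 ng of driver in 5 µl, denatured under oil, for 45 hours at 68 °C. Then I will pool without remelting, add 2.5 µl of 55% PEG to reach 15%, and wait 24 hours before diluting, filling in and running nested PCR.

The rough 18-hour limit at constant PEG is thinly supported, so my pilot will cover 8, 24 and 45 hours under both PEG conditions. Wherever I get product, I will check that a macrophage marker climbs while shared transcripts level out low.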